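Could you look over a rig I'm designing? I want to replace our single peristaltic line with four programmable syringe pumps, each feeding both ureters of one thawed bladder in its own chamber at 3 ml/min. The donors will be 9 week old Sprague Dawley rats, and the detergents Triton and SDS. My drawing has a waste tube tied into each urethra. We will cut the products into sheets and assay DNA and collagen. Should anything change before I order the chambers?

Routing waste through the urethra is the natural design, but it lets the bladder fill, and distension fails to deliver the better cleaning people expect. Per wet weight, you get double or triple the DNA left by drainage through a cut apex, along with a third to a half less collagen and at most about half the glycosaminoglycan. Syringe pumps will fill the organ too.

Give each chamber a floor drain, and remove each apex before mounting. Don't substitute a wider urethral tube. The cut edge might itself admit detergent to the wall, so an uncut organ may do worse even when it drains freely.

Keep your 3 ml/min setting, as the advantage is unconfirmed at other rates. Program 6 hours of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% SDS, allowing for syringe refills, then wash well.

Commission the rig with a few filled and a few open organs, comparing DAPI staining, wall thickness, and DNA and collagen per dry weight. Since you want sheets, order the chambers with floor drains.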